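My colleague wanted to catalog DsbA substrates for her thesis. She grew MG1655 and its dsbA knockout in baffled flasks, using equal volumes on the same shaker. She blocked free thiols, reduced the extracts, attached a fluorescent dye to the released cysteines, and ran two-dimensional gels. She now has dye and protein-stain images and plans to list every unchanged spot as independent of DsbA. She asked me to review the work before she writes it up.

Carefully matched flasks are where nearly everyone would begin, but they cannot support her negative calls. Given plenty of oxygen, certain substrates become oxidized without DsbA faster than growth replenishes the reduced form. Their spots can look almost normal in the knockout.

I recommend repeating the experiment with both strains in 15 mL screw-cap tubes, sealed with no headspace, beside a fresh aerated pair. She should use MOPS-glucose at 37 °C and a light inoculum, and monitor spare tubes. At OD600 0.4, or before growth stalls, 1.8 mL should go straight into 200 µL of ice-cold 100% (w/v) trichloroacetic acid for at least 20 minutes.

After scaling both images to cytoplasmic spots such as EF-Tu and GroEL, she should compare dye per protein within each condition. A consistent wild-type excess of at least 1.5-fold marks a candidate.

The oxygen effect has had little replication, so she should confirm that knockout OmpA loses much more dye in tubes than in flasks. Any additional hits should be described as dependent under oxygen limitation.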